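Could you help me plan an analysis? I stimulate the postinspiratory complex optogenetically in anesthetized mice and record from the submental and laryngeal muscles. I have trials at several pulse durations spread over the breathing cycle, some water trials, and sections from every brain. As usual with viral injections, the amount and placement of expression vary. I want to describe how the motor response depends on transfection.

Plan for four outcomes, because weak transfection can produce something that passes for swallowing. When labeled cells are few and unevenly distributed, both muscle groups may still fire, but in the wrong order. Simply tallying double bursts would blur the relationship you want.

Take each animal's water trials as its standard for timing, though not for amplitude. For every light response, measure how long the laryngeal peak follows the submental peak and whether activity survives the end of a short pulse. Fit burst duration against pulse duration within each animal and pattern.

Reserve "swallow" for submental-first events that outlive short pulses and barely change in length. Use "atypical mixed" for clear, laryngeal-first double bursts that remain within the pulse and scale with it. Keep those apart from mainly laryngeal activation, or the abnormality will disappear from your results. Score silent trials as no response, and flag borderline ones.

Have a blinded colleague count cells on each side, then relate outcomes to total and asymmetry, showing atypical animals separately. Treat the link as tentative, since it is unclear which feature matters.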